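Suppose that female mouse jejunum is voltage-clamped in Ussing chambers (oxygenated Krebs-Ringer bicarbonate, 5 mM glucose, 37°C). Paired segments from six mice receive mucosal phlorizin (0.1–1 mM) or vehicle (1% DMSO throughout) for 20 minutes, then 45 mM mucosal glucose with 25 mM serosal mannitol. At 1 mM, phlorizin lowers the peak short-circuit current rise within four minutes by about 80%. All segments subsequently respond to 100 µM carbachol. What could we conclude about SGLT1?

Let's follow an enterocyte. After dissection it recovers in warm, oxygenated buffer, where 5 mM glucose already drives sodium through its SGLT1. It then spends 20 minutes in 1% DMSO. Could that disturb its membrane? Perhaps slightly, but this exposure is usually well tolerated, and its paired control gets the same. To mislead us, the solvent would have to remove four-fifths of the response only in the phlorizin segments. The carbachol responses also argue against general damage, although they mainly report on crypt secretion.

During that wait, phlorizin occupies the outer face of SGLT1, while the control cell keeps transporting. When we raise glucose to 50 mM, the control can add only its remaining capacity, so we are measuring an increment. In the treated cell, glucose competes with phlorizin, so some current can return. Both effects tend to make us underestimate SGLT1's share.

The cell also feels a roughly 20 mOsm mucosal excess, since the mannitol only partly balances the glucose. That can produce a small paracellular electrical offset, but both segments experience it, and it is very unlikely to create an 80% difference. We read the peak within four minutes, when the cell should still be energised and absorbing.

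We can therefore conclude that SGLT1 is functional in this jejunum and carries most of the rapid glucose-evoked current rise. The remaining 20% need not represent another transporter, since competitive blockade may be incomplete at 50 mM glucose.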